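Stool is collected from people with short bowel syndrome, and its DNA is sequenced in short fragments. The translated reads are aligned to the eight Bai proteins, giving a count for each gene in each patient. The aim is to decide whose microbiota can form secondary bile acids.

Each count equals recognized carrier reads plus lookalike reads. Without carriers, only the second term remains. That term is probably large for baiA, baiB, baiCD, baiF and baiH, all members of big families, so their agreement proves little.

It appears small for baiE, which should therefore decide the call. Because some producers lack baiG or baiI, these only add support.

The first term shrinks when references are narrow. Diversify them, since loosening thresholds also enlarges the second term, even for baiE. Evidence is limited, so verify calls against fecal bile acids.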